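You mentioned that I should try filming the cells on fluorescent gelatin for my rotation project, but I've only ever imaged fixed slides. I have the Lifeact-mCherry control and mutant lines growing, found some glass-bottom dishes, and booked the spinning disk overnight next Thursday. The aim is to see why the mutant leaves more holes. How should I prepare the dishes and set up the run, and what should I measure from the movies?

Coat the dishes a day ahead with poly-L-lysine, 0.5% glutaraldehyde and then 0.2 mg/mL green fluorescent gelatin, washing between steps. Quench with fresh borohydride, rinse, sterilise with 70% ethanol and store dark in PBS. Try a spare dish before Thursday.

Prewarm the microscope to 37°C with humidified 5% CO2. Seed about 40,000 cells per 35 mm dish and start once they attach, ideally with both lines side by side. Use 60x, hardware autofocus on the gelatin and low laser power, capturing both channels every 3 minutes at eight positions per line for 12 hours.

Measure new actin puncta per cell per hour, their lifetimes, the fraction making holes, gelatin loss rate beneath each, and cell speed. These tell you whether the mutant makes more invadopodia, degrades more effectively with each, or simply covers more ground. Separately count holes appearing where no cell has been, per cell-free area, against a dish without cells. An excess suggests released protease, possibly on vesicles, which you could check in conditioned medium.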